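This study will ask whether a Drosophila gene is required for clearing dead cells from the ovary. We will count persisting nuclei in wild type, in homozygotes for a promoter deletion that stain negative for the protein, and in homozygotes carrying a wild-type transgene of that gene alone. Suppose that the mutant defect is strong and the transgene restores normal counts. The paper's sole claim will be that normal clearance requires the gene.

We will score the three genotypes blind, treat each female as one replicate, and compare the mutant with both wild type and the rescued line. The first comparison establishes the defect, and the second ties it to this gene rather than to a neighbor or a background mutation.

We considered whether the allele needs further characterization. A promoter deletion with blank staining is not necessarily free of protein: drpr^Δ5 fits that description and still gives bands matching short Draper isoforms in adult heads. That matters when a weak phenotype is taken as the full effect of losing a gene and used to argue for a redundant partner. Such an argument calls for a Western blot and a cross to a deficiency.

Our claim rests on a strong defect and its rescue. If some protein remains, it is evidently insufficient for normal clearance, and if none remains, the conclusion is the same. We will therefore run the three-genotype comparison as designed, describe the allele as a promoter deletion, and report that the gene is required.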